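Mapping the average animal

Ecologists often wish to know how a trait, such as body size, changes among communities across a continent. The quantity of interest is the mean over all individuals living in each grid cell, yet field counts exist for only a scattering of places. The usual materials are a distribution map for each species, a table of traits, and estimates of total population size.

A quick map weighted by population divided by range area can let a species dominate cells where it is actually scarce. That error is often large, whereas ignoring abundance costs little if local numbers are nearly unrelated to the trait. Begin, therefore, by summing the trait values of the species present and dividing by their number, taking logarithms of skewed traits first. This usually matches ground counts at least as well. Because support comes mainly from wintering birds, regress both maps on count-weighted means from held-out sites, and accept population weights only if R² and slope favor them.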